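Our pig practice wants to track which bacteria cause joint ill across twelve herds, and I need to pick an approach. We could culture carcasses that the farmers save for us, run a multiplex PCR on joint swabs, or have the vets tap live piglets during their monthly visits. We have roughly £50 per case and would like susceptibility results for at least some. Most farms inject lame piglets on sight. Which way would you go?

I'd culture joint taps from live, untreated piglets, and keep PCR as a backup. Only culture gives you susceptibility results, and it finds organisms that a panel would miss. The catch is that monthly visits will turn up few untreated cases when farmers inject on sight.

Ask each farm to mark and leave uninjected any piglets first seen lame on the morning of the visit, giving pain relief and letting the vet treat straight after sampling. Don't hold cases overnight. Aim for three to five per herd initially, from different litters, which should show the common organisms, though it won't rank herds reliably. Record age, joint and any antibiotics, including routine doses at birth.

Under sedation, clip and surgically prepare the joint, then aspirate with a 20 or 21 gauge needle. Send some fluid in a sterile tube, chilled for next-day culture, and freeze a little for PCR. If there is enough, put 0.5 to 1 ml into a paediatric blood culture bottle, kept at room temperature, to improve recovery. Ask the lab to cover streptococci, staphylococci, Trueperella, E. coli and Glaesserella.

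Get a project quote, because £50 may cover culture and identification but probably not every test on every case. Have all significant isolates stored, run susceptibility on one or two per species per herd, and reserve PCR for negative cultures, including Mycoplasma hyorhinis in older piglets.

Carcasses are the better choice when an acute, untreated piglet needs euthanasia anyway, since you get synovium and several joints. They should arrive chilled and unopened within 24 hours. Routinely saved deaths tend to be treated, chronic or overgrown. If you do swab frozen ones through the skin, thaw them cold, apply 70% alcohol, let it evaporate and then flame, since brief flaming alone often leaves skin bacteria alive. Expect some mixed cultures even so, and swab a normal-looking joint first as a control, because Staphylococcus hyicus can be either contaminant or cause.

PCR becomes the first choice on farms that can't provide untreated cases, as it can still detect bacteria after treatment.

Review after two months. If numbers are poor, arrange extra visits during the week when most cases appear in each farrowing batch.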